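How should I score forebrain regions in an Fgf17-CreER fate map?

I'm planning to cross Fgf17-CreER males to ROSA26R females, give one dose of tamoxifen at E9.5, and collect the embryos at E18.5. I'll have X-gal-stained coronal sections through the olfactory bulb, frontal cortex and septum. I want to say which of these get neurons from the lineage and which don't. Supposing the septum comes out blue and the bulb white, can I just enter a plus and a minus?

A forebrain region can be white in ROSA26R sections even when your progenitors send neurons there, so that minus could erase real descendants. The plus is fine, as long as no-tamoxifen embryos and Cre in situ hybridization rule out leaky or ectopic activity.

For the bulb, look at recombination first. With the right drivers, ROSA26R labels most neurons in the adult forebrain. Confirm that Cre is active in your progenitors before they make bulb neurons, and compare pulses a day apart. In the related Fgf8 lineage, dosing at E9.5 labels the bulb and cortex less than dosing at E8.5, yet still labels the septum. If recombination is weak and your allele retains a neomycin cassette, excising it is worth a try.

Next, test your own material, because the completeness of neuronal labeling differs between labs. Immunostain spare sections for β-gal and a neuronal marker, using several embryos and a Cre-negative control. Include the bulb and an established target of the lineage. Double-positive bulb cells that the control lacks mean X-gal was missing neurons. A poorly labeled target means you should work on Cre timing or efficiency first. A strongly labeled target still doesn't establish that the bulb gets nothing.

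Unless ROSA26R is already validated in those neurons under your conditions, also cross the driver separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ. Limited, qualitative evidence suggests that it shows neurons ROSA26R misses with your driver at this age, for unknown reasons. Keep ROSA26R for seeing progenitors, which Tau won't show. Use the same tamoxifen treatment, collection age and section levels. CreER labeling is patchy and varies by embryo, so credit the reporter only with differences that recur across animals and litters.

If bulb neurons appear reproducibly, enter a plus. If they don't, enter "no contribution detected with this driver, timing and reporter."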